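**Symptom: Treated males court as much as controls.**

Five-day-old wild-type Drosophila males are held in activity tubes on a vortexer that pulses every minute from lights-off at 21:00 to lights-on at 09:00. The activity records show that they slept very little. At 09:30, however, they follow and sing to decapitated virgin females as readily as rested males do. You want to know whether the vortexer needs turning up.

**Likely cause:** The vortexer may be fine. One 12-hour night of deprivation usually spares morning courtship. The same duration from 01:00 to 13:00 lowers it, and 16 hours causes a severe deficit.

**Remedy:** Change the hours first.

1. Pulse males from 21:00 to 13:00 for 15 seconds per minute.
2. Pulse a second group from 05:00 to 13:00 for 30 seconds per minute at the same intensity. Each group receives four hours of actual shaking, and both finish together.
3. At 13:30, assay both groups and undisturbed controls for 10 minutes, using about 24 males apiece.
4. In parallel flies, look for rebound sleep relative to the same hours before treatment. Lost sleep alone does not establish high sleep need.
5. Record walking. Expect the 16-hour males to be slower but mobile.

**Interpretation:** If the eight-hour males court much more than the 16-hour males, prolonged sleep loss is implicated. If both court equally poorly, mechanical stress remains possible.

**Limits:** These timings rest on one strain in one laboratory, so pilot them with your stock.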